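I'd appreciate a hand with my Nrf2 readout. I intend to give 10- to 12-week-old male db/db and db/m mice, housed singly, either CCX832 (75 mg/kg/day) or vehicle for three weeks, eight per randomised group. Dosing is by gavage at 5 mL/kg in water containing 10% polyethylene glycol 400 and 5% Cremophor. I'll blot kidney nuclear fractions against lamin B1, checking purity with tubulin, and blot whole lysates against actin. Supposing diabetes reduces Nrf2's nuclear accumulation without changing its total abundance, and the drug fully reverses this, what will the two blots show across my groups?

On your assumptions, the nuclear blot should show the disease and its reversal, while the whole-lysate blot stays flat. Nrf2 relative to lamin B1 would be low in vehicle-treated db/db mice and back at the healthy level in those given CCX832.

Could three weeks of polyethylene glycol 400 and Cremophor shift that baseline? Your formulation delivers 0.5 mL/kg of the first and roughly 0.25 mL/kg of the second each day, which are modest oral amounts. Cremophor is poorly absorbed from the gut, and its familiar toxicity mainly concerns intravenous use. All four groups also receive the same vehicle and handling, so any general effect is present on both sides of each comparison. The heavier db/db mice get a larger absolute volume, but this is matched between their drug and vehicle groups. To hide your pattern, the vehicle would have to drive renal Nrf2 strongly enough to erase the genotype difference, which is implausible at these doses.

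The straightforward prediction therefore holds. Setting vehicle-treated db/m mice to 1, you should see the following.

| Group | Nuclear Nrf2/lamin B1 | Total Nrf2/actin |
|---|---|---|
| db/m, vehicle | 1 | 1 |
| db/m, CCX832 | About 1 | About 1 |
| db/db, vehicle | Below 1 | About 1 |
| db/db, CCX832 | About 1 | About 1 |

The treated db/m row assumes that the drug only corrects the diabetic defect, and your premise does not fix the size of the drop in db/db mice. Lamin B1 and actin should be even across their lanes, with little or no tubulin in the nuclear fractions. Together, the blots would show that diabetes lowers the nuclear share of an unchanged Nrf2 pool and that CCX832 restores it.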